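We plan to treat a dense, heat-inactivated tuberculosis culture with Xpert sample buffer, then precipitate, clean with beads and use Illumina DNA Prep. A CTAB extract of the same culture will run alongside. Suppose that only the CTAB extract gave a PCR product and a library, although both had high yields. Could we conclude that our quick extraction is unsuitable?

Dismissing a harsh preparation can be premature, since enough target may persist to measure. Protease-digested brain sections, for instance, can still take up useful antibody staining. Closer to home, alkaline GenoLyse extracts can sequence comparably to CTAB extracts after precipitation and beads, despite fears of denaturation.

But that requires usable material to come through the particular treatment, and you would have shown directly that a strong positive doesn't. Your reagent is also Xpert buffer, whose extracts are known to fail library preparation after either precipitation or CTAB purification. High yield with a negative PCR is just how that failure looks. So yes, accept the result, drop this buffer and sequence your CTAB extract.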